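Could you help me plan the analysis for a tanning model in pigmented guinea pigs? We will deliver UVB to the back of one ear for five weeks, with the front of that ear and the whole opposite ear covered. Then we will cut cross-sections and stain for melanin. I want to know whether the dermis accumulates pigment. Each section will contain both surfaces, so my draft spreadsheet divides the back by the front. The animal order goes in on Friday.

Add matched animals for sham irradiation to Friday's order. Your spreadsheet assumes that the covered face stays normal. In C57BL/6J mice, repeated UVB on one face can lower dermal melanin on the other, leaving the total near normal, so dividing one by the other counts a loss as extra tanning. That evidence comes from a single laboratory and may not carry over to guinea pigs. This plan lets you find out.

1. Match shams for age, sex and ear color, and handle and cover them identically. Keep the opposite ear as a secondary control only, since systemic influences can reach it.
2. Stain both groups together and apply the same threshold.
3. Trace four regions per section: the epidermis and the dermis on each side of the cartilage. Keep the layers separate, because the epidermis can gain pigment overall while the dermis does not.
4. Record area fraction and melanin-positive area per millimeter of ear length. Use the latter for sums, as it adds across faces and is not diluted by thickening.
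5. Average the sections within each animal. Calculate the treated dermal means for the back (E) and front (S), and the sham means for the back (E0) and front (S0).
6. Report E/E0, S/S0 and (E + S)/(E0 + S0), each with a confidence interval. Repeat for the epidermis.
7. Inspect S/S0 before interpreting any back-to-front ratio. Even after adjustment for baseline differences, that ratio equals the true fold change multiplied by S0/S. If the front lost a third of its pigment, your answer would be 50% too high.

Conclude that the dermis as a whole accumulated pigment only if the sum rises. If the faces move in opposite directions and the sum holds steady, describe an altered distribution. That would not show that pigment crossed the cartilage, and a nonsignificant change in the sum would not prove it was conserved.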